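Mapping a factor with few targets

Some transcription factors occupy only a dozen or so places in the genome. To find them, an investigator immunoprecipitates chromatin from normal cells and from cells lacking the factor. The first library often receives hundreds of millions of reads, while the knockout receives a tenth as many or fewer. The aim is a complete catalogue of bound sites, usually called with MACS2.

Begin by drawing about five random ChIP subsets near the knockout's depth, and call each against the knockout. MACS2's internal scaling is not equivalent to this sampling, and the whole library may yield only about half as many peaks. Next, test completeness by calling the subsets at p = 0.001 and keeping peaks that consistently pass an irreproducible discovery rate of 0.01 across pairs. Agreement with the default subset calls suggests that strict thresholds hid little. Evidence for the loss is limited, so measure it by also calling the whole library.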